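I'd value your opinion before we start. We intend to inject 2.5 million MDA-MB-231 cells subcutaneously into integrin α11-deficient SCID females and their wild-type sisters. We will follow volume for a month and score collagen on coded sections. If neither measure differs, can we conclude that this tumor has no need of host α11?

You would be removing a gene from the whole animal but examining the consequence in one spot. What a host contributes can vary from tissue to tissue, so an unchanged outcome in one leaves the others open.

Your spot is the subcutaneous space, where α11 loss may produce nothing detectable, though the evidence is too slight to exclude a modest effect. In the mammary fat pad, the same loss slows this line and alters its collagen. You could therefore discard a gene that matters.

Add fourth fat pad groups, allocating each genotype randomly between sites with identical cell preparations and doses. Test the genotype-by-site interaction directly, and nest collagen images within tumors. Neither site is a universal detector of host effects: differences among Rag1-null strains can show the opposite pattern, appearing only in the flank. With subcutaneous data alone, claim only "no detectable effect under the skin at this dose and time," and give the confidence interval.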